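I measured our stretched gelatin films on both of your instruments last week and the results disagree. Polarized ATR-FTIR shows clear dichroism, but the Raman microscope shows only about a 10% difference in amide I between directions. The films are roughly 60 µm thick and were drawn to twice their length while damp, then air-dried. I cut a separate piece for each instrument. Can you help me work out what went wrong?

My best bet is that the films are only modestly oriented and the ATR geometry exaggerates the difference. At 45° incidence, even an unoriented film absorbs about twice as strongly in p as in s polarization. A 10% Raman difference is plausible, since damp gelatin can relax considerably after drawing.

The quickest test is to run one piece from the center of the film on both instruments, with its draw direction and face marked, alongside an undrawn control. Keep the polarization fixed and rotate each sample through 90°. Then work through these causes:

1. The ATR comparison may be biased. Use s polarization for both directions, with the same clamp pressure, and remount three times to check contact. The control should give a ratio near 1. If the drawn film now comes close to that, you have your answer.

2. The Raman setup may be diluting the contrast. Insert the analyzer parallel to the laser polarization, remove any scrambler ahead of it, and align the draw axis carefully. Compare amide I areas at five or more spots, expecting more signal across the draw. A degummed silk fiber should show a large difference if the optics are working.

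3. The surface may differ from the interior. ATR probes roughly the top micron, while Raman usually samples much deeper. Run ATR on both faces, then compare Raman at the surface and 20 to 30 µm down with a small pinhole. If they differ, report surface and bulk separately.

4. The two pieces may have stretched differently, especially near the grips or edges. If the disagreement disappears on a single piece, ink a grid on the next film and sample where the local draw ratio is known.

If it remains unclear, view the film between crossed polarizers. Oriented gelatin brightens at 45° and darkens when aligned with either polarizer. Measuring the retardation and dividing by thickness gives birefringence, an independent measure of alignment through the whole film.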